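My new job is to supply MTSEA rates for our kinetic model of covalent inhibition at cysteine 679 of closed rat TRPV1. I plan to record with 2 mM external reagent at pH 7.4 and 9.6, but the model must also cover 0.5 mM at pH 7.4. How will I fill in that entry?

Ordinarily I would divide the rate by four, but that presumes a proportionality I cannot count on. Here, raising pH enough to remove over 90% of the active, charged reagent only halves the rate. If near saturation is responsible, as seems likely, dilution will also slow things less than expected.

I will compare 2 and 0.1 mM at pH 7.4. Given much less than 20-fold slowing, I will try τ = a + b/[MTSEA], fitting both constants. I will adopt that equation if it predicts a measured τ at 0.5 mM, and otherwise confine the model to concentrations where rate scales proportionally.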